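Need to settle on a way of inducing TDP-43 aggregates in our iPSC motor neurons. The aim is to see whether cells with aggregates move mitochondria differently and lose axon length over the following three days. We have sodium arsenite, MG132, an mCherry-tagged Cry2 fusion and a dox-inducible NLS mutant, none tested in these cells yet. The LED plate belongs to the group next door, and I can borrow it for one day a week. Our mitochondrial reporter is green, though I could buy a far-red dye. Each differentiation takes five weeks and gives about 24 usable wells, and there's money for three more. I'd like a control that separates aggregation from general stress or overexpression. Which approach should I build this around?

I'd build it around the dox-inducible NLS mutant, which gives sustained induction and works with your green reporter. Cry2 clusters may dissolve once you return the LED plate, and imaging at 488 nm would activate your dark controls. Arsenite and MG132 impair transport and axon health in their own right.

The main risk is that NLS-mutant TDP-43 often stays largely diffuse, so I'd spend the differentiations this way:

1. Use the first as a pilot. Try 0, 0.1, 0.5 and 1 µg/ml dox for three, five and seven days in duplicate, refreshing it every two days. Stain for total and phospho-TDP-43 (S409/410), and look for inclusions in roughly 20% or more of expressing cells while axons are still intact.
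2. Split each of the other two into six wells each of mutant with dox, mutant without dox, expression-matched wild-type TDP-43 with dox, and parental cells with dox. Label sparsely so you can trace axons to their cell bodies.
3. Follow the same neurons at 0, 24, 48 and 72 hours from when inclusions appear. Record axon length, survival and mitochondrial movement, using one frame every two seconds for three minutes.

Your best control is neurons in the same well with similar levels of diffuse mutant protein, since they share the dox, overexpression and mislocalization. This needs a red tag on the mutant, so add one now if necessary, or classify tracked cells by staining at the end. Analyze by well and differentiation, and treat small effects cautiously with only two full replicates.

If the pilot gives too few inclusions, switch to Cry2, provided you can buy or build a simple LED array. Use a far-red mitochondrial dye, with dark and illuminated Cry2-mCherry-only controls. Cry2 is also the better choice for transport changes within a single day. Keep arsenite (0.5 mM for 30 to 60 minutes) as an endpoint stress comparison, and test both constructs in HEK cells while the first neurons mature.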